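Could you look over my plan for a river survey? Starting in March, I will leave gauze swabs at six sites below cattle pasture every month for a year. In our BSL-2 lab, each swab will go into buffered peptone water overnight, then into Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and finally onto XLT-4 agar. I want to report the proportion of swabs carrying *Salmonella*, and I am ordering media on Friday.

Order an extra XLT-4 plate per swab so you can streak the peptone culture directly. RV and TT can both miss *Salmonella* that grows on that plate, possibly because water-stressed cells tolerate them poorly. Relying on broths could cost you roughly one positive in seven.

Shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours. Transfer 0.1 mL into 10 mL RV and 1 mL into 10 mL TT, and streak the direct plate that same day. Plate the broths after 20–24 hours. Incubate all plates at 37°C, read them at 24 and 48 hours, and purify up to three suspect colonies for confirmation by agglutination or PCR.

A confirmed isolate from any route makes the swab positive. Write "not detected" only when all three routes are negative.

Keep these routes all year, because broth recovery can slump for months and mimic seasonal absence. The evidence is limited, so measure your own gain monthly by dividing positives missed by both broths by all positives.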